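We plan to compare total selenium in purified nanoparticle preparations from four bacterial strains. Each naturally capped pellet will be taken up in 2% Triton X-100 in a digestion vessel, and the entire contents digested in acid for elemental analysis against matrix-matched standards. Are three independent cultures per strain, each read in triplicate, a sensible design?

A detergent will be touching the coat that keeps your particles separate, and even slight changes to such coats can cause clumping. With bacterial selenium, Triton can cause more than boiling SDS despite removing less cap, and SDS is itself unpredictable. Labs' findings are mixed, so anyone needing intact particles should check cap and aggregation separately.

To distort a result, though, clumping must affect either what gets sampled or what gets measured. You digest everything in the vessel, and a cluster contains the same selenium as the spheres that formed it.

Keep your design. Average the three readings for each digest, and compare strains using the cultures as your independent replicates.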